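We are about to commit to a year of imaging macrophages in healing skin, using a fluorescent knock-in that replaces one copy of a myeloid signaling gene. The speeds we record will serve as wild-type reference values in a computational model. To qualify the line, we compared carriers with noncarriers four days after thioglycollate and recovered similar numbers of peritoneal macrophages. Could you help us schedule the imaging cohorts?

A schedule drawn up today could build a mutant's speeds into your model as normal values. Carriers lack one gene copy, and matching late counts cannot certify their motility, since slower recruitment may be balanced by slower departure. How commonly this happens is unknown, so put a qualification stage first.

Begin by setting equivalence margins and verifying that your LPS clearly reduces lavage macrophages in noncarriers. Then randomize carriers and noncarriers, on day 4 after thioglycollate, to 1.25 µg LPS in 250 µL intraperitoneally or to PBS. Count live macrophages at four hours. Estimate Q, the carriers' LPS/PBS ratio relative to the noncarriers', by exponentiating the interaction in a two-factor model of log counts. Ten mice per arm detects a Q near 1.7 if the natural-log standard deviation is 0.3, and tight margins will need more.

In parallel, run transwells on LPS-unexposed cells, analyzing basal and MCP-1-driven movement separately.

Book the imaging once both assays' intervals fall within your margins. If both show impairment, change reporters. Resolve any mixed result before committing.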